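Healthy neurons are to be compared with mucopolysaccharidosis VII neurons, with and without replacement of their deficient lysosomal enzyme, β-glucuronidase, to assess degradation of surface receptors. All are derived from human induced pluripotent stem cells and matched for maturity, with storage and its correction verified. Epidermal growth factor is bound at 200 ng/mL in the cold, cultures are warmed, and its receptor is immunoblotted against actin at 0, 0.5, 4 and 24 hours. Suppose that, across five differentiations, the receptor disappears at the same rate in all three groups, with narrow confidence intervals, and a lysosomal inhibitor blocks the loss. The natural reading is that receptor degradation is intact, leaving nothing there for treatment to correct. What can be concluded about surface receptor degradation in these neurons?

If receptor degradation is intact, I expect equal loss in all three groups, blocked by a lysosomal inhibitor. That fits. Could neurons with defective degradation give me the same blots?

Absent disease or failed treatment won't explain them, since storage and correction were verified. Maturity is matched, and narrow intervals across five differentiations argue against noise hiding a large difference. A brief delay could fall between 0.5 and 4 hours, so the equivalence holds only at the resolution sampled.

What makes the band disappear, though? The receptor needs only to be cut enough to shift its size or destroy the antibody's epitope. It need not be digested. A storage-laden lysosome could make that first cut on time and then clear the fragments slowly. The inhibitor would block loss in either case, so it establishes lysosomal dependence without showing completion.

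I also need to ask how far this receptor represents the others. A saturating 200 ng/mL pulse strongly drives its ubiquitination and sorting for destruction. Basal turnover, or turnover at low ligand levels, depends more on the balance between recycling and degradation, and a fault there could be overridden. Moreover, β-glucuronidase degrades glycosaminoglycans, so any effect on proteins is indirect and need not be uniform. Receptors that carry or bind those chains could be retained while this one passes normally. Nothing stated separates these possibilities from generally healthy degradation, although nothing demonstrates such a defect either.

The treated group cannot settle it, because an endpoint that is already normal has no room to show rescue.

I would conclude that strongly stimulated, lysosome-dependent loss of intact epidermal growth factor receptor is preserved over the sampled times, with no deficit in that measure for enzyme replacement to correct. Whether digestion goes to completion, and whether surface receptors in general are degraded normally, remains open.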